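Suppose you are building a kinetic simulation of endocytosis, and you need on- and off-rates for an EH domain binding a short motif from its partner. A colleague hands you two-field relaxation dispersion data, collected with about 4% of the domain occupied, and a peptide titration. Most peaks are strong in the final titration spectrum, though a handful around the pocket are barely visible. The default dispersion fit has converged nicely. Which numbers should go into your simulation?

Begin with that handful of peaks. Near saturation, broadening from binding and release should be fading. If what remains cannot account for their weakness, suspect that the complex moves among several conformations. Recovery in a warmer sample would point toward exchange.

That motion raises the bound R2, but the default fit forces it to equal the free R2 and pays for the mismatch with a smaller bound population. You get handsome curves, correct shift differences, and a Kd that may be an order of magnitude too large. Your simulation would then assemble far too little complex.

So let the titration supply the population. Extract Kd from lineshapes or fast-exchanging peaks, at the same temperature and in the same buffer. Call the dispersion sample's total site concentration P and its total peptide concentration L. Form S = P + L + Kd, and lock pB at [S − √(S² − 4PL)]/(2P).

Now fit both fields using the Bloch-McConnell equations. Give every residue its own free and bound R2 at each field and a single |Δω| in ppm, with kex common to all. Your inputs are koff = (1 − pB)kex and kon = koff/Kd. Vary Kd and the concentrations within their errors, and refit to get ranges.

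We have too little evidence to call tenfold typical, so calculate the default fit's Kd as (1 − pB)(L/pB − P), using its own pB, and see how far it lies from the titration. Your new fit should be at least as good, though χ² will hardly move. It should keep the right shifts and assign large bound R2 values to the faint peaks. Matching the titration Kd earns no credit, because you imposed it.

Finally, report both off-rates, since theory suggests the default kex absorbs the R2 difference, and test your predictions with each. Don't turn the bound R2 into an extra simulated step. That requires more data and at least three states.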